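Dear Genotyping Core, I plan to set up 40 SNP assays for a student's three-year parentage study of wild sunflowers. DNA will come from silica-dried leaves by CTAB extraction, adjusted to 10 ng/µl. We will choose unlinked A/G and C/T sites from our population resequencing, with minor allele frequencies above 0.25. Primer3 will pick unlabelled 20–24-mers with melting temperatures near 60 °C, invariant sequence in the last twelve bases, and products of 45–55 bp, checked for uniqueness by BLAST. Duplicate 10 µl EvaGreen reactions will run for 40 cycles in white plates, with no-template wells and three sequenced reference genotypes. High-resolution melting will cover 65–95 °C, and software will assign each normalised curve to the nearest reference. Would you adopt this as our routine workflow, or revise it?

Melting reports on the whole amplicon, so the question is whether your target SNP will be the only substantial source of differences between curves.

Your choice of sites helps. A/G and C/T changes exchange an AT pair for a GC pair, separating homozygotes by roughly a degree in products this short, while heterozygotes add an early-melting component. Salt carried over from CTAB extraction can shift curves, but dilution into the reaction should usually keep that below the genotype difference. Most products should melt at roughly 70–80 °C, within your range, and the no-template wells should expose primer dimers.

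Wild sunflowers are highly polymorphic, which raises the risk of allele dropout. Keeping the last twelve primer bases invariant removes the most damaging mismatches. But could a variant further toward the 5′ end change how much of each allele is made? If it weakens annealing to one chromosome, that allele starts late and stays under-represented. Fewer heteroduplexes form, and the curve moves toward the well-matched allele's homozygote.

Some mismatches will be harmless, but an affected assay would amplify well while giving certain heterozygotes a shallower early-melting shoulder. You might blame extract quality, while the software calls them homozygous. True parents and offspring could then appear to share no allele, which the student could misread as pollen arriving from unsampled plants.

I would revise the design rule to exclude variants along the entire length of both primers, using your resequencing data and replacing sites that cannot meet it.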